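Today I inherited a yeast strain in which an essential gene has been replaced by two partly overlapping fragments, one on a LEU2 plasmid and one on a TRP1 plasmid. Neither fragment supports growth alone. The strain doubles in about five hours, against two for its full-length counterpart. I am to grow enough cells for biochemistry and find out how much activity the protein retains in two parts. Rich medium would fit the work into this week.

At first glance the cells must keep both plasmids whatever I feed them. But they only need the function. Recombination across the overlap could restore one intact gene and free them from the second plasmid.

The ratio of revertants to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is elapsed time and Tr and Ts are their respective doubling times. With two and five hours, that is roughly 150-fold a day, so I would overestimate the remaining activity.

The essential decision is therefore to use synthetic glucose medium lacking leucine and tryptophan for every plate, starter, preculture and main culture. Even the final night counts. I will grow at 30°C, allow Ts × log2(target OD/starting OD) per stage using Ts measured in that medium, and harvest in log phase. The control gets both markers and identical medium.

Evidence for overnight reversion is thin, and recombination is only the likely cause. Recombinants might also retain both markers. I will immunoblot every preparation for both fragments alongside the control and throw out any with full-length protein.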